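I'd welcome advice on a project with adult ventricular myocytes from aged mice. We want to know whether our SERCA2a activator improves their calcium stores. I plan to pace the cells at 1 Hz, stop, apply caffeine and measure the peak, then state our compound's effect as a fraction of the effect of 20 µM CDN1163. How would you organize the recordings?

I would build the comparison around vehicle-treated cells from the same heart. Your fraction treats CDN1163 as a pure increase in height, and in HL-1 cells it isn't one. There, 2 h of treatment enlarges the caffeine peak and dose-dependently extends half-decay from seconds to the better part of a minute. Whether paced adult myocytes share that behavior is an open question, so use your first isolation to check.

Compare vehicle with 1, 5, 20 and 50 µM CDN1163, holding incubation, pacing and caffeine exposure constant. Record 10 s of baseline and 3 min after caffeine, at your usual sampling rate. From each cell, take peak minus baseline and the time from the peak to half recovery. Divide the amplitudes by that heart's vehicle mean, and analyze your own compound identically.

If 20 µM raises the peak and recovers about as fast as vehicle, you can add your fraction as a secondary figure. If it recovers slowly, present it only as a positive control. Make the change from vehicle your headline result, with half-decay beside it.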